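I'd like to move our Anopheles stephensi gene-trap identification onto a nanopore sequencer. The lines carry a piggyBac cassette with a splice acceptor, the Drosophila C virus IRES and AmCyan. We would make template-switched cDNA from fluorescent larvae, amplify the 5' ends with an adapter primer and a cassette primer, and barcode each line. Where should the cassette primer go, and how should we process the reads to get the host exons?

Most people would first put the primer just after the designed acceptor, so that nearly all of each read is host sequence. With this cassette in this mosquito, however, fluorescent larvae can splice to a cryptic acceptor 15 nucleotides before the AmCyan start codon. That removes the IRES and your primer site. Long reads cannot recover molecules that were never amplified.

The evidence is still slim, so check one fluorescent line before barcoding the rest. Run 5' RACE primed from AmCyan, include a control without reverse transcriptase, and sequence all the products.

For the libraries, first try putting every antisense primer inside the AmCyan coding sequence, including any gene-specific reverse transcription primer. Transcripts contain that region whether or not they keep the IRES. Set your bead cleanup and read-length filter to retain unexpectedly short products.

In each read, locate AmCyan and follow the alignment upstream until it leaves the cassette. Map the remainder, and compare the boundary with host splice donors, allowing for exonic insertions. Then confirm each line's insertion position and orientation by genomic flanking PCR.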